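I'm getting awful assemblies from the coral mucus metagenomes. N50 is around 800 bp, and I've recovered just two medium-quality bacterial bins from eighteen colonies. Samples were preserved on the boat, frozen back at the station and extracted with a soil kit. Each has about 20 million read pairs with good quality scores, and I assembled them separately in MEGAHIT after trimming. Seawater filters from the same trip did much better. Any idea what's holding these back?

Most of your reads are probably coral and algal symbiont DNA, leaving too little bacterial coverage. Map a million reads per colony against the closest coral and Symbiodiniaceae genomes, and check with phyloFlash, since distant references miss host reads.

If they dominate, filter them out, co-assemble by coral species, and bin using coverage across colonies. If the reads are mainly bacterial, diversity is the likelier limit, and Nonpareil will estimate the depth needed.

Should bins stay poor, use read-based profiles or sequence the most bacteria-rich libraries deeper. If you have spare host-rich mucus, try selective host lysis, since bacteria can withstand it even after freezing in ethanol. It may lose some taxa and miss the algae, so first compare treated and untreated halves, with kit blanks. Next trip, deplete fresh mucus before preserving it.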